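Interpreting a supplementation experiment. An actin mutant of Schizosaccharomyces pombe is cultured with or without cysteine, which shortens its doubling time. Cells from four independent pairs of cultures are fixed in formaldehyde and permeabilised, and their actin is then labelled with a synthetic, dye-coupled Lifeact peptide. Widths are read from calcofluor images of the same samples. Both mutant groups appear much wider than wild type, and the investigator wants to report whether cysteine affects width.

The Lifeact in this experiment reached the cells only after fixation. That timing matters because Lifeact-GFP expressed in growing cells alters actin dynamics and can partly correct a mutant's shape. Treated and untreated cells may then both start partly rescued, shrinking the apparent effect of a supplement. In such experiments, morphology must be compared with and without the reporter before a negative result is accepted.

A fixed cell, however, has finished building its wall. A probe added at that stage cannot have influenced how wide the cell grew, so these measurements already describe cells grown without the reporter. No additional strains are required.

Proceed with the ordinary analysis. Average the septal widths within each culture, subtract the treated mean from its paired untreated mean, and calculate a confidence interval from the four differences. An interval above zero supports narrowing. A tight interval around zero means that cysteine helps growth without appreciably changing width, whereas a broad one calls for more cultures. Score septum curvature and number separately, since they may respond differently.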